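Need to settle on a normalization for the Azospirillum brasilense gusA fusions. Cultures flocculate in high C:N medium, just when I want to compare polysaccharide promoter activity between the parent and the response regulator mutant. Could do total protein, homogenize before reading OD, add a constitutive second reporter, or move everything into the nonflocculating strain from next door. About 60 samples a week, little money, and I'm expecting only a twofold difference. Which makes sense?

Use total protein. It's cheap, manageable at 60 samples a week, and counts the cells inside flocs while preserving the phenotype you care about.

Grow 2 to 5 mL cultures and harvest each one whole, since subsampling flocs is likely to be your biggest error. Pellet, wash and sonicate on ice in 50 mM sodium phosphate, pH 7, with 1 mM EDTA and 10 mM mercaptoethanol. From the same cleared lysate, measure GUS at 37°C with 1 mM p-nitrophenyl glucuronide, following A405, and protein by microplate Bradford (the reductant interferes with BCA). Report rate per mg protein.

Check once on your heaviest flocs that further sonication releases no more protein or activity, because cyst-like cells resist lysis. Four to six independent cultures per strain, spread over three days with a promoterless control, should resolve twofold.

Homogenizing before reading OD is fine for a rough screen, but PHB granules and capsule change light scattering at high C:N, possibly differently in your two strains. A second reporter means more construction and validation, and mainly pays off for microscopy. The nonflocculating strain may be altered in the very pathway you're measuring, so I'd use it only as supporting evidence. Blocking polysaccharide synthesis could change your regulator's effect on the promoter, so the defect may not cancel out even when both strains share it. If you try it, assay with and without the regulator in both backgrounds, and base your conclusions on the original pair.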